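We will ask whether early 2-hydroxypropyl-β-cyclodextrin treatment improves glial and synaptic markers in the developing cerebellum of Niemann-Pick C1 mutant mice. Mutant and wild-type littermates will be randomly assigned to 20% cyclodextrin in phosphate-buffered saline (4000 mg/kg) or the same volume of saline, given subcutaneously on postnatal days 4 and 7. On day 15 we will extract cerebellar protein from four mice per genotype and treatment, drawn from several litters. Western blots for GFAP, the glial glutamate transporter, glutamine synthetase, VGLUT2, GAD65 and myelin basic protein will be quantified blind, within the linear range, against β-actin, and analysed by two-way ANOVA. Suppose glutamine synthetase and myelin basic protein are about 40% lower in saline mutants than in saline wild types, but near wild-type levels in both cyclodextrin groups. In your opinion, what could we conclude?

Each blot measures an antigen relative to β-actin in whole cerebellum. Glutamine synthetase comes mainly from Bergmann glia and other astrocytes, while myelin basic protein reflects oligodendrocyte maturation and myelin, which are increasing rapidly at day 15. A lower signal could mean fewer producing cells or less protein per cell.

A change in the denominator could imitate both deficits, but actin would have to rise by about two thirds per unit of protein, and this would depress the other four ratios too. That is implausible at an age before substantial Purkinje cell loss. Cyclodextrin given eight days earlier is also very unlikely to interfere with antibody detection on a blot.

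Handling and injection could affect these proteins, especially since glutamine synthetase responds to glucocorticoids. However, all four groups receive the same handling, volume and schedule, with littermates randomised. To create this pattern, two brief injections would have to cause a lasting 40% deficit only in mutants, which cyclodextrin then prevented. That is much less likely than an effect of the mutation, and it would still represent a drug benefit under matched conditions.

If cyclodextrin did nothing, treated mutants would remain about 40% low. If it simply raised these proteins in every animal, treated wild types should rise as well. Neither pattern is seen.

The result would therefore support the conclusion that mutants have early deficits in glutamine synthetase and myelin basic protein, and that cyclodextrin on days 4 and 7 largely prevents them at day 15, with little effect on wild types. The genotype-by-treatment interaction and the direct comparison of treated with saline mutants should carry that claim, although four mice per group cannot establish complete normalisation. This is rescue of two glial protein markers. It does not by itself demonstrate normal myelin structure, synaptic rescue, lasting benefit or direct drug action within the cerebellum.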